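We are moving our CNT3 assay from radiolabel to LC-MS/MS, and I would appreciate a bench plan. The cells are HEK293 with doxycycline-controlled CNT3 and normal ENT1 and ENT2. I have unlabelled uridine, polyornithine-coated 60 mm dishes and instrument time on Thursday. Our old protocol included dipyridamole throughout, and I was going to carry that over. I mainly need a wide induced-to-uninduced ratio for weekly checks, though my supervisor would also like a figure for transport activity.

Use Thursday to choose the inhibitor, with 50 nM nitrobenzylthioinosine (NBMPR) as your leading candidate. Your counter saw only added label, whereas the mass spectrometer sees all unchanged uridine, including what the cells make. In this format dipyridamole can give the tallest induced peak but only about half the ratio, because the control rises more steeply. Closing both ENTs may trap cellular uridine, though nobody should treat that as proven. NBMPR blocks ENT1 and usually leaves the control low.

1. Prepare 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, 1.2 mM KH₂PO₄, 1.2 mM CaCl₂ and 1.2 mM MgSO₄.
2. Assign triplicate induced and uninduced dishes to NBMPR, 5 µM dipyridamole and no inhibitor. Add uridine-free blanks for every condition and spare dishes for protein.
3. Rest the cells in 4 mL of buffer at 37 °C for at least 20 minutes.
4. Exchange this for 2 mL of warm buffer containing the assigned inhibitor and 10 µM uridine, omitting uridine from blanks. Incubate for 10 minutes.
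5. Rinse four times with 4 mL of ice-cold buffer, extract with 1 mL of methanol, and convert the readings to pmol/min/mg protein.
6. Check whether either inhibitor raises the blank, which would suggest retention of endogenous uridine. Leave blanks unsubtracted, because removing up to half of a small control makes the ratio erratic.
7. Keep whichever condition gives the greatest induced/uninduced ratio, and base weekly pass limits on your own good batches.

For your supervisor, calculate clearance as (induced rate − uninduced rate)/substrate concentration, after confirming that uptake is linear over the incubation. With concentration in µM, the answer is in µL/min/mg protein.

The evidence for preferring NBMPR is narrow, so trust your comparison, and redo it for each new substrate. Gemcitabine, for instance, can give its widest ratio with dipyridamole.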